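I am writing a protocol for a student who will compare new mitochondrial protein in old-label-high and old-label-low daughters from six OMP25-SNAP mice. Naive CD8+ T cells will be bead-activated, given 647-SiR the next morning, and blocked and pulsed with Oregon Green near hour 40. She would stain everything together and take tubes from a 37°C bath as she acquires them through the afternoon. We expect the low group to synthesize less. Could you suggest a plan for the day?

Have her stagger the staining so that each batch reaches the cytometer as soon as it is washed. In the bath, green fluorescence will start declining within an hour. Although essentially all once-divided cells label, autophagy leaves the old-label-low group without its new signal after two hours or more, so later tubes would seem to confirm your expectation through turnover alone.

For each batch, she should apply 5 µM SNAP-Cell Block for 30 minutes at 37°C, wash, allow 45 minutes for synthesis, and stain with 5 µM Oregon Green for another 30 warm minutes. As a precaution, she should finish washing at 4°C and transport the cells on ice. The first acquisition must show clear separation from tag-negative and freshly blocked cells handled alongside.

Reserve the bath for chase tubes containing 20 nM bafilomycin A or vehicle, read at 30 and 60 minutes. Each subset's signal is its median minus the time-matched tag-negative median, and retention is that signal divided by its starting value. Better retention with bafilomycin indicates lysosome-dependent loss.

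Compare synthesis between the daughters using each mouse's time-zero values.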